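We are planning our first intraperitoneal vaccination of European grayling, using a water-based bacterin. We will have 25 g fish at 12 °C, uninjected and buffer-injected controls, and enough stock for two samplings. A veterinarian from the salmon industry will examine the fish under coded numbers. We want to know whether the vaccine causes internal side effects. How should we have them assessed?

Observer bias would be most people's first thought, but your coding deals with it.

Your veterinarian will probably suggest the Speilberg scale, in which one kind of change is credited only when another accompanies it. Readouts built that way underestimate anything that can happen alone. Fungal mutants that fuse normally can look fusion-defective in colony counts, probably because the fused cells cannot manage the further step of growing.

On this scale the further step is severe adhesion, as pigment appears only at grades 5–6. In rainbow trout, even water-based bacterin causes pigment without adhesions. Grayling may differ, but if they respond similarly, you would pass affected fish as normal.

Find out by scoring pigmentation and adhesions independently, each from 0 to 3, at about three and ten weeks. Excess pigment in vaccinated fish with low Speilberg grades would confirm the gap. Have distension and abdominal fluid recorded in their own columns, because none of these scores covers them. Microscopic fibrin also needs its own search: fix the injection site, anterior kidney, spleen, liver and heart, stain with martius scarlet blue, and compare with controls taken that day.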